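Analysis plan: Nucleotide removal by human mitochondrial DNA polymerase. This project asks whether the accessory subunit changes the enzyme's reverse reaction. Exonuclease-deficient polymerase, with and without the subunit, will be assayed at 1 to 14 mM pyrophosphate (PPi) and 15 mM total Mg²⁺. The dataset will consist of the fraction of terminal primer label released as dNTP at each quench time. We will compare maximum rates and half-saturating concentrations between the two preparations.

These data arise when Mg²⁺ and unlabeled chase dNTP are added to enzyme–DNA already containing PPi. Mixtures above approximately 5 mM PPi are supersaturated, yet remain usable for some 30 seconds. We will therefore retain high concentrations and exclude only samples quenched after turbidity begins in matched blanks. Conditions too slow to complete several half-lives by then will be reported as unmeasurable.

Each trace will be fitted to a single exponential, with premature stalling flagged as possible precipitation. Rates will then be described by k = kmax[PPi]/(Kd,app + [PPi]).

The primary model will contain no adjustment for calculated metal occupancy. Although PPi sequesters Mg²⁺, an enzyme limited by nucleotide release can remain hyperbolic at nearly equal totals, and adjustment would distort the comparison. Because the precedent is T7 DNA polymerase alone, we will rerun the highest concentration with added Mg²⁺ for both preparations. A clear acceleration would indicate depletion.

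Both parameters will be labeled apparent. Claims about intrinsic affinity will require a global fit of forward and reverse experiments that includes translocation.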